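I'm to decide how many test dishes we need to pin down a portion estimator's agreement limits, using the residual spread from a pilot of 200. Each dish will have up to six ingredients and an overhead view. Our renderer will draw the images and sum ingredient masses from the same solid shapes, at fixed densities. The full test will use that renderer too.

My calculation rests on a standard deviation, taken against totals built from parts. When parts are recorded separately from the thing observed, one gross slip can pass into a total and, once squared, dominate the spread. With real meals, a mistyped ingredient weight can widen the limits severalfold, and I'd request far too many dishes. That is why weighed benchmarks need an audit, followed by scoring against both original and corrected labels.

But where could such a slip enter here? Nobody reads a scale or copies a number. If the renderer makes an enormous potato, it is enormous in both picture and label, and missing it is the estimator's fault.

So I'll score the pilot once, against the labels as generated. Each limit has a standard error of about SD × sqrt(3/n), and I'll solve that for n at the precision we want.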